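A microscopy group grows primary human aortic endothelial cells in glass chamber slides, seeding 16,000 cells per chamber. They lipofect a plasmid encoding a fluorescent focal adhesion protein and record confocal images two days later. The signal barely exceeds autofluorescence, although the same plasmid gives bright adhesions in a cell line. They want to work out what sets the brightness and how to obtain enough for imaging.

Brightness reflects the DNA delivered multiplied by the protein made per copy. Delivered DNA also enters the cytosol, where it probably activates cGAS–STING and TBK1/IKKε, whose interferon response suppresses expression. Raising the first factor can therefore lower the second. It follows that you should keep DNA low and block the kinases. Use 2.5 µg per million cells, here 40 ng. Add 5 µM MRT67307 in complete medium at lipofection, and replenish it when removing complexes at 4 hours. Wash it out at 24 hours and image at 48, expecting roughly four- to fivefold more protein.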